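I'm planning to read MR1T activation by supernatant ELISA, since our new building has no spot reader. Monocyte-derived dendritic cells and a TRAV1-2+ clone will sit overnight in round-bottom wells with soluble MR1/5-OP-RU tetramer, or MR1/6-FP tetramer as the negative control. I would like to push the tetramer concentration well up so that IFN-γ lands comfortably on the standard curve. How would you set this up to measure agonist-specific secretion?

Pushing the concentration up may raise your negative control too. MR1/6-FP tetramer is quiet on a coated plate, but large doses given to dendritic cells can trigger IFN-γ release. Support for this goes no further than a qualitative ELISPOT observation in one clone, but your ELISA measures the same cytokine from the same sort of culture.

Make parallel dilutions of the two tetramers, covering every dose you might use and extending below the agonist's half-maximal range, about 0.2 to 1 pM by ELISPOT. Use your actual cells, volumes and incubation time, and include cocultures without tetramer. If MR1/6-FP exceeds that baseline, move both reagents down together. Also check a fresh lot, coated tetramer, soluble tetramer without dendritic cells, and antibody 26.5 against its isotype control.

Is a lower dose sure to solve it? No. The cause is unidentified, and neither a safe threshold nor a proven fix exists. Adopt a concentration only once your own ELISA shows measurable agonist-driven secretion with the matched control at baseline.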